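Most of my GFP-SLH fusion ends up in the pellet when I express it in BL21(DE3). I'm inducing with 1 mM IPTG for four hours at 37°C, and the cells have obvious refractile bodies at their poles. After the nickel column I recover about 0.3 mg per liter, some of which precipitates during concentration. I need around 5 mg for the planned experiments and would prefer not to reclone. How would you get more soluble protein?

Induce colder and more gently. Those refractile bodies are inclusion bodies, and slower expression often rescues GFP fusions without recloning.

1. Grow to an OD600 of about 0.6, cool to 18°C, then induce with 0.1 mM IPTG for 16 to 20 hours. First compare 0.05, 0.1 and 0.25 mM in small cultures, running supernatant and pellet on a gel.
2. Lyse cold in 50 mM Tris pH 8, 300 to 500 mM NaCl, 10% glycerol and 10 mM imidazole, adjusting the pH if it is within a unit of the pI.
3. Remove the imidazole promptly after elution, keeping the salt and glycerol. Adding 50 mM each of arginine and glutamate may reduce precipitation.
4. Concentrate in short spins, mixing between them, and stop around 0.5 to 1 mg/mL, which is plenty for most labeling.
5. Scale to the new yield. At 2 mg per liter, three to four liters covers you with losses.

If it stays insoluble, try coexpressing GroEL/GroES or moving the same plasmid into Tuner(DE3) for finer control of induction. The fallback is to dissolve the pellet in 8 M urea and refold on the nickel column, then check cell wall binding against soluble material, since fluorescence only shows that the GFP has folded.

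Follow the green color throughout, as a green flow-through suggests you're also losing protein at the column.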